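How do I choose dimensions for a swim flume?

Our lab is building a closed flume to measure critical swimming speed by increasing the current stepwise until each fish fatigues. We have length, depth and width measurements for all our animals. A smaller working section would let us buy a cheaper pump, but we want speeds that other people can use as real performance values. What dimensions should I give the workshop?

Critical speed depends on how much of the section the fish fills, even below the customary 10% limit. Near 9% blockage, it can read a fifth to a quarter lower than near 2%. The likely reasons are that water accelerates unevenly around the body and that confined fish substitute faster beats and bursts for wider strokes. Tail clearance does not prevent this.

Nor can you repair it afterwards. The standard multiplier, 1 + 0.4(L/T)b^1.5, with body length L, maximum thickness T and fractional blockage b, recovers only around a fifth of the shortfall. Build the room in from the start.

1. Calculate your largest fish's cross-section as A = π × depth × width / 4.
2. Choose b near 0.02, because you need absolute values. This is the most important decision. If the pump cannot manage it, treat 0.05 as a precautionary ceiling.
3. Make the internal side of a square section √(A/b), rounding up. For A = 3 cm², that means 13 cm at 2% or 8 cm at 5%.
4. Leave at least four body lengths between the screens for bursting and recovery. Shorter sections can cost a tenth or more of the speed.
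5. Validate any compact design against a section near 2%, using size-matched fish, separate calibrations, and identical increments and fatigue criteria. Two tight sections can agree because both read low.
6. Film from above. Suspect confinement if tail amplitude plateaus while frequency climbs, or if individuals vary more. Repeated surging and retreating suggests a narrow section, while unusually persistent station holding suggests a short one.

The evidence is limited to juveniles of one species and does not separate blockage from wall distance. Five percent is not proven safe, and even 2% may not be free of bias. Repeat the checks for other sizes, shapes, swimming modes or open channels.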